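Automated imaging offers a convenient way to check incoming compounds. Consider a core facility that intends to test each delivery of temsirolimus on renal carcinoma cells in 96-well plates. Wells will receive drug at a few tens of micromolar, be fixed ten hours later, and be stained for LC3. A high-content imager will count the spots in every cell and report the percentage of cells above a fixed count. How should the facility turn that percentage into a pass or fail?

LC3 puncta are both formed and removed by autophagy, and their number can go down under a fully active mTOR inhibitor. In RCC4 cells, 40 µM temsirolimus reduces the share of cells with more than 20 puncta at 9 hours, while S6 phosphorylation is lost. Faster autophagosome clearance is the probable cause. Software set to pass only an increase would fail this drug, however accurately it counted. Other lines and doses may respond in the opposite direction, so the rule must come from the facility's own conditions.

1. Choose the cell line, dose, fixation time and spot threshold, and hold them constant.
2. Treat cells with vehicle or a batch known to be active, each with and without chloroquine. Keep co-treatment short, since the two drugs at 40 µM each kill RCC4 cells by 18 hours.
3. Image the plate, and blot matching cultures for LC3-II, phospho-S6 and total S6.
4. Confirm that phospho-S6 disappears while total S6 holds steady. Use the cultures without chloroquine, because it can partly restore phosphorylation. Persistent phospho-S6 calls for a check of the drug and dosing before the images are interpreted.
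5. Calculate the response without chloroquine as the percentage of cells above threshold with drug minus the percentage with vehicle. Obtain this from at least three runs of the trusted batch, and set acceptance limits from those values, keeping their sign.
6. Test each delivery under identical conditions, including the S6 blots.

Any question about flux belongs on the blot, as chloroquine alone can make every cell punctate. Add it for only the final 2 hours. Greater chloroquine-induced accumulation of LC3-II with drug than with vehicle supports higher flux.

Where the trusted batch reproducibly raises the count, program the imager to require a rise. Where it lowers the count, accept deliveries that give a drop within the limits and abolish phospho-S6 without changing total S6.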